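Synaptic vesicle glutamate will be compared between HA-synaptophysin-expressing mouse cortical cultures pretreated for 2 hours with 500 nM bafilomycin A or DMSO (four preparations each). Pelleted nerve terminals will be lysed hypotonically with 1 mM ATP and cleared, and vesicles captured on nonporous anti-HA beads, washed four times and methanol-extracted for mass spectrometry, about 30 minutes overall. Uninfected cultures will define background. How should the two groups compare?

A synaptic vesicle has a lumen of roughly 2 × 10⁻²⁰ litres, so glutamate at 100 to 150 mM amounts to one or two thousand molecules. Filling depends on the V-ATPase, which bafilomycin inhibits at low nanomolar concentrations, making 500 nM ample. Vesicles then lose glutamate through leakage and exocytosis without refilling. Two hours is long compared with recycling times of seconds to minutes in spontaneously active cultures, although resting vesicles may retain some transmitter.

The isolation could narrow the difference if control vesicles emptied or treated ones refilled. Glutamate is charged and crosses membranes slowly, especially in the cold, while ATP helps maintain the gradient during lysis, so a 30-minute preparation should preserve much of the control content. Refilling is unlikely to matter because bafilomycin binds tightly and washes out slowly, and lysis dilutes cytosolic glutamate from several millimolar to well below the transporter's roughly millimolar Km.

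Co-purifying lysosomes or endosomes also use the V-ATPase, so drug sensitivity alone does not prove a synaptic vesicle origin. However, organelles without vesicular glutamate transporters probably hold glutamate at a few millimolar or less, some tens of times below the vesicular concentration. To rival the signal, they would need tens of times the captured vesicles' combined luminal volume. That is implausible after terminal enrichment, clearing and synaptophysin-directed capture. Nonporous beads and four washes leave little free glutamate, and the uninfected samples estimate nonspecific carryover.

The DMSO group should therefore show glutamate clearly above background, and the bafilomycin group should be markedly lower, plausibly by severalfold and towards the uninfected level, though not necessarily reaching it. With comparable vesicle recovery, checked using a marker such as SV2 or synaptobrevin, the difference can be read as loss of proton-gradient-dependent glutamate storage in synaptic vesicles.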